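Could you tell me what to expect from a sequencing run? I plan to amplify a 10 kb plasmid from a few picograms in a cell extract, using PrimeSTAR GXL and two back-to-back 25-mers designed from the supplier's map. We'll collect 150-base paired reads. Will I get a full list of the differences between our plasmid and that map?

Your primers lie within the sequence you want to check. Any primer that tolerates a mismatch gets copied in place of the original, so the product agrees with the oligo. Expect those 50 bases to match the map even if your plasmid differs, leaving your list short.

Turn the primers to face each other in unique sequence, with their 5′ ends about 130 bp apart. You might expect only a tiny product, but at your plasmid's size GXL also makes the whole circle plus the overlap, nearly as efficiently as your design would. The reason is unknown. Use 30 cycles with two minutes at 68°C, and purify the upper band from a 0.7% gel. It holds an internal copy of each primer site, which should reveal differences there. Trim the terminal primers, and call each site from reads extending past that primer's 5′ end.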